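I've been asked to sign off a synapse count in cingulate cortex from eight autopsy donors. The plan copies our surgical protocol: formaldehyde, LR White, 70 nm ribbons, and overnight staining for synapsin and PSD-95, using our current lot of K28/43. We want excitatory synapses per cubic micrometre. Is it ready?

The processing is unchanged, but the starting material isn't, and detection hangs on one small patch of protein. Cover or modify such a patch and the molecule drops out of the assay. I remember that a real binding partner can test negative once purified as a two-subunit complex, probably because the site lies between the subunits.

Postmortem change might similarly deprive this antibody of its site. We would report devastating synapse loss with PSD-95 still there.

So it isn't ready. Although the cause is unsettled, K28/43 loses nearly all specific labeling in autopsy cortex, despite working in surgical and mouse blocks. I'll titrate its working siblings, K28/77, K28/74 and K28/37, on several of our donors, requiring puncta that cross two sections beside synapsin. Then I'll use the best on all eight, and on any surgical comparison.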